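Agreement among repeats understates uncertainty whenever the repeats share something that influences the answer. Vaccine testing supplies an example. Antibodies from one cohort of rabbits may inhibit parasite growth with much the same potency, while another cohort given the identical vaccine differs severalfold, for unknown reasons. Reassaying the first cohort's samples merely confirms the first figure, and cannot show how far it depends on that cohort.

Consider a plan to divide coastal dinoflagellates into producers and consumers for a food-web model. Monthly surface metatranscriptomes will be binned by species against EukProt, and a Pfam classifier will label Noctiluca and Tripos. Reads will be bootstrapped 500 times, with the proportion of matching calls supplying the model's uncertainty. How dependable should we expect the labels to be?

Bootstrapping here corresponds to reassaying, and the database to the cohort. The proportions may be very high while omitting a major uncertainty. A bin receives only transcripts similar to its reference, so reference gaps probably masquerade as inactive genes in all 500 runs. A consumer could enter the model as a producer, with apparent certainty. Vaccine workers can immunize a comparator group alongside, but no companion sample repairs a reference, so here the reference itself must be varied.

The same reads and classifier can yield a seasonal switch with one database and none with another. Repeat the binning against PhyloDB, supplemented with missing local taxa, keeping all settings identical. Within each bin, sum transcripts per million by KEGG pathway, and compare photosynthesis and carbon fixation with digestion and autophagy. Check even agreed labels against these pathways and known biology. Where the databases conflict, mark the label unresolved and run the food-web model both ways.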